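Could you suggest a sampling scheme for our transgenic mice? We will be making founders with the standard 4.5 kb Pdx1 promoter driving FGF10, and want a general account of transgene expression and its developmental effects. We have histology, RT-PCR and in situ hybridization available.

Most people would start with pancreas and gut, perhaps adding a scrap of lung as a blank. However, this transgene works in lung too. About half your founders will have oversized, misshapen lungs, and you should expect losses around delivery. A scrap can miss the change, which may occupy just one lobe.

Dissect at E14.5 or E18.5, adding whole lungs to the digestive organs. Assay every founder lobe by lobe, using transgene-specific RT-PCR and in situ hybridization at several depths. For blanks, use littermates without the transgene.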